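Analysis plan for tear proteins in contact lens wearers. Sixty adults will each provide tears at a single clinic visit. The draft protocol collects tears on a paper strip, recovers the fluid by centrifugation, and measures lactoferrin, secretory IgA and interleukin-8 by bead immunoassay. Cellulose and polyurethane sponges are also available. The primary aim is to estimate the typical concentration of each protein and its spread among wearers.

Collectors will be chosen per protein before enrolment, because absorbents retain proteins selectively and using identical strips throughout would leave any loss hidden. Capillary-collected tears will be pooled into several weak and strong samples. Each will be split equally among the three materials and an absorbent-free control, then spun and assayed together. Recovery will equal 100 × absorbent concentration / control concentration. Each protein will be reported from a material giving high, consistent recovery. One collector will serve all three only if it passes for each, and no correction factor will be borrowed from other products.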